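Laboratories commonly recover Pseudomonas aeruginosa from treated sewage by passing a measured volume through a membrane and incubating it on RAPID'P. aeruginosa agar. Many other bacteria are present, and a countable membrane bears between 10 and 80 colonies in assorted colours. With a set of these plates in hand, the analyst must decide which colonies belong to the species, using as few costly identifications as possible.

**Most people would first pick the blue-green colonies. Does that work?** It works poorly. Those are mainly other effluent organisms, and most P. aeruginosa show some brown. Take blue, green, brown and mixed shades.

**What cheaply weeds out impostors?** Restreak every pick on the same agar without a membrane, eight per plate at most, for 21 ± 3 hours at 41.5 °C. Retain growth in those colours.

**What is lost?** About one pick in four disappears, but hardly any P. aeruginosa. Supporting evidence is limited, so identify your early failures from parallel non-selective streaks.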